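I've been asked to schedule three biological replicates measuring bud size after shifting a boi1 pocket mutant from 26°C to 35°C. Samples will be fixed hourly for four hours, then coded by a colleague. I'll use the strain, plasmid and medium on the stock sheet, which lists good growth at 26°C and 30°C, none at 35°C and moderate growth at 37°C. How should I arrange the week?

Biased scoring would be the obvious objection, but the coding keeps me blind.

Relying on one warm condition gives me brief pause. A cell's response to stress can cancel part of a defect, so severity can't simply be read off the thermostat. With Boi1, mutants that fail at 35°C can recover at 37°C, perhaps through extra PI(4,5)P2. To be misled, however, I'd have to be guessing the restrictive temperature, or borrowing it from another construct. The sheet gives the whole profile for exactly this material, and 35°C is where it grows worst.

One restrictive temperature is enough. I'll start an independent mutant culture and a wild-type control on each of Monday, Tuesday and Wednesday evenings. The next mornings, I'll split the log-phase cultures between 26°C and 35°C and collect the samples, leaving Friday for measuring buds.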